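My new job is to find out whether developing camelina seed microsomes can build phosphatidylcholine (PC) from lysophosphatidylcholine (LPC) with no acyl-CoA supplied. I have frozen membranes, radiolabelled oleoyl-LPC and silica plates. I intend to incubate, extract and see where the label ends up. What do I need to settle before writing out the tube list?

The amount of LPC matters most. In safflower microsomes, a dose near the native pool gives mainly PC, while thin evidence indicates that a large excess can give mainly free fatty acid. For camelina that is only a risk, but a generous dose might make me miss transacylation.

I also need a separate diacylglycerol band, since its label probably comes through PC. I'll report totals including and excluding it.

I'll measure the membranes' LPC and test one and ten times that amount at constant protein, alongside heated membranes. If the product split moves, I'll work near the pool and report the shift.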